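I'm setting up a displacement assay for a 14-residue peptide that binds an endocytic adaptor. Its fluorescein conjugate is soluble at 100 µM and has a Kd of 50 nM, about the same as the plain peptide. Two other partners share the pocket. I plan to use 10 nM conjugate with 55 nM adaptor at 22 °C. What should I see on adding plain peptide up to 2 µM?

You are following a peptide through a tagged copy, which is always worth a thought, because tags can disturb molecular contacts. The FLAG tag, for example, can stop a ring-forming enzyme from modifying a peptide, possibly because of its charge. In assays like yours, a conjugate that precipitates or binds feebly gives little signal, and one then labels a tighter partner and keeps the original peptide as an unlabelled competitor.

That detour is for tracers that are insoluble or weak, and your figures show that yours is neither. About half will be bound at the start. Expect polarization to fall sigmoidally to nearly the free-tracer value, with a midpoint somewhat above 50 nM. Go ahead with the directly labelled peptide, and fit the competitive equilibrium to obtain the affinity.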